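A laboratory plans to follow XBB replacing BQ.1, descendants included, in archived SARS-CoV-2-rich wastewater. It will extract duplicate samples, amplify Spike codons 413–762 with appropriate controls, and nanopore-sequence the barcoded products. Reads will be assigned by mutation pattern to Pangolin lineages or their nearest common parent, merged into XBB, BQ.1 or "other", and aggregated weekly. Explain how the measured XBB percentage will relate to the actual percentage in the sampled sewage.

Let's follow one viral RNA molecule from the sewer to the sequencer. It spends hours in sewage, waits in the archive, then is thawed and extracted. Along the way it may break, and we only see it if roughly 1,050 bases survive together. Could that favour one lineage? XBB and BQ.1 have nearly identical packaging and sequence and share every wait and transfer, so they should disappear at similar rates. Breakage costs us templates, but these virus-rich samples should leave enough.

Next our molecule is copied and meets the primers. A lineage-specific mismatch could put it at a disadvantage, but turning a true 50% into 60% takes a 1.5-fold overall recovery bias. The differences between these lineages cluster inside the fragment, away from its ends, so we expect similar amplification.

Finally its copy passes through a pore. Does it carry enough identity without the rest of its genome? If it is XBB, it shows V445P, G446S, F486S or F486P, and F490S. If it is BQ.1, it shows K444T, L452R and F486V. These travel together on one read, so swapping groups would take several coordinated errors. We may be unable to tell which XBB descendant it came from, but merging descendants removes that difficulty. Other lineages with matching patterns would have to be common to shift the totals much, which is unlikely during this replacement.

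We should therefore expect the measured XBB percentage to track the actual percentage in the sampled sewage closely, approximately one to one, with some sampling scatter that matters most when either group is rare.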